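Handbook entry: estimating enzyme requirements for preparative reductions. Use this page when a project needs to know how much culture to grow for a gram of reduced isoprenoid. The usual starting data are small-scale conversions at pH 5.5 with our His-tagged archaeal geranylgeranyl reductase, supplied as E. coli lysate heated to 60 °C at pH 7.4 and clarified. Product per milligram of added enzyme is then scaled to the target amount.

1. Do not scale from the heated stock. Much of it can precipitate at pH 5.5, inflating the apparent enzyme requirement.
2. Purify unheated lysate on cobalt resin, because enzyme prepared this way tolerates acidification better.
3. Elute at pH 7.4 to protect recovery, and lower the pH only when mixing reactions.
4. Incubate an aliquot under full assay conditions, centrifuge it and compare both fractions by SDS-PAGE, because the supporting evidence is slim.
5. Once the enzyme proves soluble and active, remeasure product per milligram and size the culture from that.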